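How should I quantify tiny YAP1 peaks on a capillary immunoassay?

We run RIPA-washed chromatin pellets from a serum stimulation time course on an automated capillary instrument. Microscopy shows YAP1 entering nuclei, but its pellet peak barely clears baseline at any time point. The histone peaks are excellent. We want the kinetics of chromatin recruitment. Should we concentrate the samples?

Concentrating is the usual fix, but it cannot restore YAP1 lost during washing, and histone peaks won't reveal that loss. Ordinary fractionation suits localization, whereas harsh chromatin washes call for crosslinking first.

Treat rinsed, intact cells with the cleavable crosslinker DSP, at 1 mM in PBS for 30 minutes, which limits your time resolution. Quench with Tris, extract with buffer containing 6 M guanidine, and wash the pellet thoroughly. Cleave with DTT and heat before loading. Losses vary among laboratories, so compare samples without DSP, confirm actin removal and check against microscopy.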